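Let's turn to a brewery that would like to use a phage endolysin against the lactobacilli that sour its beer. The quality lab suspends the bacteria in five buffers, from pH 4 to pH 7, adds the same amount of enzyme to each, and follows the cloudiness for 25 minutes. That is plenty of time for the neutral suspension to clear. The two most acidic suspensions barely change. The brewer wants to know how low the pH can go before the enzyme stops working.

Notice that the stopping time suits the buffer where the enzyme is fastest. In an unfavorable buffer, a suspension can stay cloudy for over an hour and then clear rapidly, perhaps because wall damage has to build up first. Those 25 minutes cannot distinguish a delay from a failure.

So we repeat the experiment and watch for at least three hours, with enzyme-free cells at every pH, since untreated cells lose turbidity too. Three hours is a guideline drawn from just one enzyme, so keep going if your curves haven't leveled off.

Correct for the controls, then fit each completed optical density curve to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 is the top plateau, A2 the bottom, t0 the midpoint and τ the width. Give the brewer two numbers per buffer: the lag, t0 − 2τ, and the maximal rate, (A1 − A2)/(4τ). Plate treated and untreated cells at one and three hours to see whether killing catches up. And if a trace stays flat, claim only that you saw no lysis at that dose in that time.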